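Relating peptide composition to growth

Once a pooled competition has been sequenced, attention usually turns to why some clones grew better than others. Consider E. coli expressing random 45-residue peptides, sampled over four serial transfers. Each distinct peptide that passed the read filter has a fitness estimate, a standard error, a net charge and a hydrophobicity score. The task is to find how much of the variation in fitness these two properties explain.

First cluster the peptides into families, using single linkage on pairwise mismatch counts at a cutoff where membership is stable. Mutation or library construction can produce near-identical variants that survive filtering. One family may supply a fifth of the rows, making its particular charge and fitness look like a general trend.

Then regress fitness on both properties with family as a random effect. For R², reduce each family to weighted means, Σwx/Σw, where x is each variable and w = 1/SE² for fitness, and fit with weights Σw. Confirm the conclusions using only each family's most precisely measured member.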